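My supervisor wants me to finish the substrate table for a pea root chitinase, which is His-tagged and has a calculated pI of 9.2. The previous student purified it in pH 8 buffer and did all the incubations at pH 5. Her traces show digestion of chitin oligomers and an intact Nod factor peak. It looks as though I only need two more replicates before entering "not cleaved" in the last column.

Repeating her procedure could simply reproduce a false negative, because digestion of chitin does not show that the conditions permit Nod factor cleavage. Before filling that column, I will purify at pH 7.5, immediately mix the eluate one to one with glycerol, and lower it to pH 7.0 with acetate. I will set up reactions that day in neutral phosphate, relying on a large dilution, without dialysis, to reduce the imidazole. The precedent is a single enzyme, so my fresh batch also gets tested at pH 5 and 6.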